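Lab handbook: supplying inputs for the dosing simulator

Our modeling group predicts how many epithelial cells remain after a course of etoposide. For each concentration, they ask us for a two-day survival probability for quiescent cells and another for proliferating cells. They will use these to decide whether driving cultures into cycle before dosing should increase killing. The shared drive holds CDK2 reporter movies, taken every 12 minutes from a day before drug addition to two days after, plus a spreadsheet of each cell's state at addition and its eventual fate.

1. Build the inputs from the full movies. Etoposide can send cycling cells into quiescence, so the spreadsheet's proliferating group has survival f × S(converted) + (1 − f) × S(still cycling), where f is the fraction converted. Using that average for cells that keep cycling can make them look far too hardy. The simulator also needs f, because cells driven into cycle may simply exit again.

2. Trace the cytoplasmic-to-nuclear ratio through all descendants of each cell present at addition. Assign the lineage to already quiescent, converted or still cycling. This separation affects the prediction most.

3. Record conversion when daughters stay at or under 0.5 from three hours past anaphase, or an undivided cell falls under 0.6. Check both values against untreated movies, since they are only starting points. Write down a rule for mismatched sisters first, so that outcomes cannot sway it.

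4. Mark death at nuclear condensation without division, and end the lineage at its last death. Produce Kaplan–Meier curves and proportions for all three classes at every concentration. Keep the spreadsheet comparison alongside, since it shows what starting state predicts.

5. Recompute with weights halved at every division, because a lineage with many members can persist despite heavy losses.

6. Choose a time after most conversions, classify the cells then alive, and estimate survival from that point. Otherwise, cells that died too soon to convert inflate the apparent benefit. Exclude terminal reporter drops, which may just reflect dying.

7. Run p21-knockout and wild-type cells with drug and vehicle. The knockout lacks spontaneous quiescence, so it should suffer more drug-specific death if quiescence protects. Treat this as support only, because p21 does other things.

8. Send the modelers three survival estimates, the starting quiescent share and f per concentration. Two classes are adequate only where measured conversion is rare. Tell them that evidence for this scheme comes from a single nontransformed line, and that two-day survival does not establish regrowth.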